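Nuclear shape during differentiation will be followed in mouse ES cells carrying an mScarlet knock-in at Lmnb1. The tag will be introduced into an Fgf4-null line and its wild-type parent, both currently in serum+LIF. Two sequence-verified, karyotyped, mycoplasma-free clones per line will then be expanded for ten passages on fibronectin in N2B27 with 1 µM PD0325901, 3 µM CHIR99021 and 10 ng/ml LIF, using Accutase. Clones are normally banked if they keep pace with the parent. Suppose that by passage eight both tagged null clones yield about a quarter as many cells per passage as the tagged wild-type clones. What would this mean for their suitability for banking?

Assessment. A fourfold shortfall represents about two lost doublings per passage, or equivalent losses through death or poor attachment, and is too large to treat as counting noise. Clonal damage is one explanation, but two verified, karyotyped, mycoplasma-free clones showing the same deficit make independent accidents unlikely. Tagged lamin B1 could disturb the nuclear envelope, yet the wild-type clones carry the same fusion and grow much better. A harmful effect of the tag would have to be specific to the null background.

The comparison, however, is between descendants of different lines, whereas the banking criterion concerns each clone and its own parent. The null line has both a different genotype and its own history of targeting and subcloning. It has also been maintained in serum, so its present growth says little about its performance after ten passages in defined medium. The relevant reference is the untagged null line carried through the same conversion.

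It might seem that losing FGF4 cannot matter when PD0325901 already blocks MEK, and null cells are indeed expected to self-renew under these conditions. Self-renewal does not guarantee equal yield, though. MEK inhibition leaves other FGF receptor outputs, including PI3K signalling, available to wild-type cells, and removing their autocrine ligand may deepen the suppression of residual ERK activity. Serum could have concealed a resulting weakness in survival or attachment, which repeated dissociation in N2B27 would expose. LIF and insulin provide some compensation, so this remains a possibility, and a deficit this large should not simply be assumed normal for the genotype.

The result would not by itself disqualify either clone. It more probably reflects the null line's response to the culture conditions than damage from tagging, a reading held with moderate confidence. The untagged null parent should therefore be converted and expanded alongside the clones from the outset, at matched seeding densities. Clones that keep pace with it should be banked, and only those falling clearly behind it should be withheld.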